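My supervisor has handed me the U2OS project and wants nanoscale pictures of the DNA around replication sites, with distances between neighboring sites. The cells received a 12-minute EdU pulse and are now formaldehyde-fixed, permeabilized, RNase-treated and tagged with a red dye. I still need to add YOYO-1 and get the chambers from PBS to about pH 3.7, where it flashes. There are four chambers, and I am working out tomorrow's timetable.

Distances in a fixed nucleus depend on the speed at which it was acidified. A jump to around pH 3.6 can pull neighboring foci some 50 nm closer and take away about two-fifths of the volume within ten minutes. It happens even in almost pure water, for reasons that are not settled. Since distance is the very thing I am measuring, I should spend most of tomorrow letting the pH drift down.

At eight I will add about 12 nM YOYO-1, leave it 45–60 minutes and wash. While the cells are still in PBS, I will collect 3D confocal images of the EdU foci and note where each nucleus lies.

Only then, around ten, will I combine PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, and seal the chambers. Mixing it tonight would defeat the purpose, because it could be acidic before touching the cells. I must also read the enzyme label, as pyranose oxidase would leave the pH where it started.

One chamber will serve for pH readings. I expect it to dip under 4 at about one o'clock and be near 3.7 by three. My cue to record is fluorescence at roughly a fifth of its starting value, with well-separated flashes under 1–2 kW/cm² near 490 nm. This route should give me more events, a darker background and slower bleaching than adding acid directly.

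Afterward I will revisit the marked nuclei and compare volume, number of foci and nearest-neighbor centroid spacing. If about 10% of foci drop out, a small rise in spacing may reflect that loss alone.

The shrinkage figures have little data behind them, so I will rely on my own before-and-after images and apply no standard correction to these chambers. I will claim preservation only at the scale the confocal resolves.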